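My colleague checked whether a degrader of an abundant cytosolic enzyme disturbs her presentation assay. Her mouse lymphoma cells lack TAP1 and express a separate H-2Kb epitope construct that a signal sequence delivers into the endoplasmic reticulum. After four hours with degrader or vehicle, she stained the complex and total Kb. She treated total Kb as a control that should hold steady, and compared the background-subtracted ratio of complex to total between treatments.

Her analysis is reasonable. Total Kb becomes a misleading control when degrading an abundant protein supplies strong binders to class I molecules that are short of peptide, adding complexes to the surface. Cytosolic peptides depend on TAP for their normal entry into the endoplasmic reticulum, and these cells lack TAP1. That route is closed, while the measured epitope arrives independently of the degraded enzyme. She can keep her control and divide the treated ratio by the vehicle ratio, expecting about one. A shift in either stain would suggest another effect of treatment.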